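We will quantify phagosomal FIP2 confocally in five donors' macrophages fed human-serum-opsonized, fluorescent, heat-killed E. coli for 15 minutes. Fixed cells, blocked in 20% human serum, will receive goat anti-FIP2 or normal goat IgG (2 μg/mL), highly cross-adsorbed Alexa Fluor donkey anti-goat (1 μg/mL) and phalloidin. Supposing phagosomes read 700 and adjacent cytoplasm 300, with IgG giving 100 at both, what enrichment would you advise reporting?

Ordinary immunofluorescence assumes that the structure being imaged doesn't capture antibodies by itself, so I first ask whether a serum-coated bacterium does. Protein A would make me wary with Staphylococcus aureus, but laboratory E. coli lacks it. The human IgG coat could attract the secondary, although cross-adsorption makes that unlikely, and the serum block covers Fc receptors. Most tellingly, control IgG reads 100 on both phagosomes and cytoplasm, leaving no sign of preferential sticking.

Could the goat antibody recognise E. coli itself? Goats do carry antibacterial antibodies, but normal goat IgG at the same concentration shows no such signal. A cross-reaction peculiar to the anti-FIP2 preparation remains possible, and staining bacteria alone would test it. It would need to supply the whole 400-unit excess to erase the enrichment, and nothing here points to that.

I would therefore subtract the background from both regions, giving (700 − 100)/(300 − 100), and report threefold enrichment of FIP2 staining at phagosomes over adjacent cytoplasm at 15 minutes. The raw ratio of 2.3 understates it. I'd calculate the corrected ratio for each donor and summarise those five values.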